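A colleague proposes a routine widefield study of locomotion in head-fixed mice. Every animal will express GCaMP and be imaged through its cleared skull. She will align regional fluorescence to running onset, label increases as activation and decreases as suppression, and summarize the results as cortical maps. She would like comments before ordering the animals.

Every mouse in this plan carries a calcium indicator, so none can show what running does to fluorescence without one. Through cleared skull, even GFP brightens rapidly and then slowly dims, which would feed both of her labels. Glass windows would remove most of the brightening but leave the dimming.

She should add two or three GFP-only mice, matched in preparation, expression, optics and running, and analyze them identically. Comparing early and late periods separately, she should label a region only where its GCaMP change clearly exceeds the GFP change.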